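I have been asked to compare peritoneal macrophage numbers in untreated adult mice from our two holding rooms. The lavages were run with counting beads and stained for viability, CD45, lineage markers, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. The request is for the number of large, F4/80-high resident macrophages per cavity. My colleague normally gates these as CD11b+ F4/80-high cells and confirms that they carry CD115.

Can I trust CD115 here? It misleads among F4/80-low MHCII+ cells, where those carrying both CD115 and CD11c are a mixture of monocyte-derived macrophages and apparent dendritic cells. Counting either of those populations would call for an intracellular RELMα stain to divide them. But I am counting F4/80-high cells, and the mixed subset lies outside that gate. The usual analysis is right. I will take live CD45+ lineage-negative singlets, gate the CD11b+ F4/80-high cells, confirm CD115, and use the beads and lavage volume to calculate cells per cavity.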